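Hours after illudin S is washed off sensitive human cells, their DNA copying is still slowing, probably because the drug needs activating before it causes damage. Measure immediately, and these cells appear to cope almost normally.

Prion-infected brain slices from ordinary mice lose neurons only after months. A harvest date adapted from faster slices, which overproduce prion protein, finds no loss at all. Both measurements close before a real effect has had time to appear.

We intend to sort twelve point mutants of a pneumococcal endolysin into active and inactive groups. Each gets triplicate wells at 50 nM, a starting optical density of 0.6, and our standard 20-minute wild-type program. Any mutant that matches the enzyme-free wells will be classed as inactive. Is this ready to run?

Notice that untested cases get one verdict, on another case's timetable, so lateness will count as absence.

| Role | Drug | Slices | Endolysin |
|---|---|---|---|
| Deadline | Washout | Adapted harvest | 20 minutes |
| Late event | Slower copying | Neuron loss | Lysis |
| False verdict | Tolerant | Undamaged | Inactive |

The inactive group could therefore be too large. Lysis is often sigmoidal, and a weakened variant may lag for over an hour yet finally kill about as well as wild type.

Change the program to record for at least three hours, extending it for unfinished curves. Replace the two categories with two measurements, lag and maximal rate, since a late endpoint alone would hide the delay. Label any flat trace "no lysis within three hours at 50 nM."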